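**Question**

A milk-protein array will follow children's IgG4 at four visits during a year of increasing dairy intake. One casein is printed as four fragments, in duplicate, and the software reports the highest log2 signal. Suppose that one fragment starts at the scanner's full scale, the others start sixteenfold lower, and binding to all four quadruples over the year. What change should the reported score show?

**Model answer**

Several channels are being reduced to whichever reads highest, and that channel cannot read any higher. In such an arrangement the output is frozen, regardless of what the weaker channels do.

The three dimmer casein fragments each gain two log2 units, but finish fourfold below full scale. The bright one stays clipped and wins every time. The score therefore changes by zero, falsely suggesting that the antibody response was stable.

With real samples the underlying behaviour is unknown, so check whether the fragments move together. Average their pairwise correlations over time across children, plot each fragment, and inspect raw intensities. On finding this pattern, take the mean of the same four log signals at every visit, including the clipped one. Here it would rise by 2 × 3/4, or 1.5 log2 units, recovering most of the change.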